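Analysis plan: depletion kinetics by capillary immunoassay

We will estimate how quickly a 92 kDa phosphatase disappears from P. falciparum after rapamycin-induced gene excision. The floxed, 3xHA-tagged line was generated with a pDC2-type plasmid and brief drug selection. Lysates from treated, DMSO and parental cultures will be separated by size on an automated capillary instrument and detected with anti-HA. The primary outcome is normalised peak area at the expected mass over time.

Peak identity will be settled before fitting. Retained 3xHA-Cas9 can yield species near 168 and 95 kDa, creating a false plateau that parental lysate cannot explain. We will therefore include stage-matched parasites expressing identical Cas9 without tagged phosphatase, requiring a visible full-length peak. This also tests where the presumed fragment, which is poorly characterised, migrates in capillaries. We will integrate only a peak absent from both controls and lost after PCR-confirmed excision. If peaks merge, we will switch to a phosphatase-specific antibody or a verified Cas9-free clone.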